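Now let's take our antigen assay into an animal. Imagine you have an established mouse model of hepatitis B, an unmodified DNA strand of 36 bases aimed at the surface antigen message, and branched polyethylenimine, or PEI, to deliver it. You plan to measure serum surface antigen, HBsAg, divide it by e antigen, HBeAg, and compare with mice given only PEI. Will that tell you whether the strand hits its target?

It won't. In HepAD38 cultures, branched PEI carrying untargeted DNA of this size cuts HBsAg by about half, although neither ingredient does so separately. PEI complexes lower HBsAg in mice too, and there HBeAg also falls, so your denominator moves.

In HepAD38, you would switch to X-tremeGENE 9 or One-step DNA Transfecter. For your mice, first try a non-targeting PEI complex as the baseline, with identical length, strandedness, chemistry, dose and carrier ratio. Compare it with PEI alone at 48 hours, since a drop there is independent of targeting. Add that group, and leave HBeAg out of the division.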